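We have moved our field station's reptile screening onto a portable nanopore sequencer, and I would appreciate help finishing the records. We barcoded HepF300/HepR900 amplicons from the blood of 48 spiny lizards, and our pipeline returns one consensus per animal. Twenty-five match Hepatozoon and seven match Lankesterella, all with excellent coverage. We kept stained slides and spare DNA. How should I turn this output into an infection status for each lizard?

Record the 25 as Hepatozoon positive, and the seven as Lankesterella positive with Hepatozoon unresolved. These primers favor eimeriorinids, including Lankesterella, in co-infected blood. That happens before sequencing, so even a deeply covered consensus can omit Hepatozoon entirely.

First, search those seven slides for gamonts, which establish hemogregarine infection. Next, test the original DNA with the hemogregarine-specific HEMO pair and sequence any bands. Write "Hepatozoon not detected" only if that separate PCR is negative and no gamonts were seen. Neither an empty slide nor an absence of minority reads is enough.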